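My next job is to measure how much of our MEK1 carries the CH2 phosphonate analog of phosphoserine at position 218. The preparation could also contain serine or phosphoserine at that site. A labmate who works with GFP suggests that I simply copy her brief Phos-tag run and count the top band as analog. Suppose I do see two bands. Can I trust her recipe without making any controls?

No, I can't. Her advice holds for GFP modified at 150, where the analog runs far above serine and phosphoserine while those two are still unresolved. MEK1 with the analog at 218 does run above unactivated MEK1, but its position relative to the phosphoserine form is unsettled. My top band could contain both. I'll put all three MEK1 standards on duplicate gels, stopping one early and the other after phosphoserine separates from serine. If the analog is well above both, I'll adopt the short run and score its band as upper / (upper + lower).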